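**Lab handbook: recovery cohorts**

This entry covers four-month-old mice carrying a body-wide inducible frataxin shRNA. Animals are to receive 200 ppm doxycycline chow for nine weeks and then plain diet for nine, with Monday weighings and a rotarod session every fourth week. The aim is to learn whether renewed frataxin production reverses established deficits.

1. Do not treat recovery as proof of restoration. These mice can improve off doxycycline despite severe remaining deficiency in brain, heart and muscle.
2. Blot every affected tissue when improvement begins, including still-induced and wild-type samples, because outcomes vary from lab to lab.
3. Keep a matched cohort on doxycycline, giving shRNA-resistant frataxin, empty vector or vehicle at week 10. This separates protein replacement from drug removal, which the diet switch combines.
4. Compare that cohort with the withdrawn mice, and record frataxin as sufficient only if transgene recipients recover beyond their controls.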